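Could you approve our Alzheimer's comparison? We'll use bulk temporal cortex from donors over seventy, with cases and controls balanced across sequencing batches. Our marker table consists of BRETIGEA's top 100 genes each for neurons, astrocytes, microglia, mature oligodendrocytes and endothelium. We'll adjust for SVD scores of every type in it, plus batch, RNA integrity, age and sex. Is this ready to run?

Batch is the usual objection, but your balanced layout keeps it from masquerading as diagnosis.

Taking every category on offer gives me more pause, because software will score even a list whose members share almost no signal. That only causes trouble if such a list is among the inputs. In aged cortex, BRETIGEA's oligodendrocyte progenitor list is one: its markers correlate at about 0.1, and its estimates change with marker selection.

Your table has no progenitor list. Its five types have median marker correlations of roughly 0.4–0.8 in this tissue, and they are exactly the set to adjust for by default. Use all five scores and fit the model as written.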